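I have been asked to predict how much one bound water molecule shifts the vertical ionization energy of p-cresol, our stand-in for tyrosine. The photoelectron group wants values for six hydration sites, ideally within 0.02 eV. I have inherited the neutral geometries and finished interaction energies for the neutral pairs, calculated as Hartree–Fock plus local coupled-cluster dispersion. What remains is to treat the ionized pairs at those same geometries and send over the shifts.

My first instinct is to copy the neutral workflow and take both terms from one restricted determinant, but that could spoil the shifts. The ionized pairs are aromatic radical cations with water, where a restricted reference energy can be off by half a kcal/mol or more. That is already about 0.02 eV, and the closed-shell neutrals have no matching error to cancel it.

In HFLD only dispersion needs the restricted determinant, so I am free to take the rest from unrestricted Hartree–Fock (UHF). I distrust UHF in MP2, but that failure does not transfer. Spin polarization may be why UHF helps, although this is unproven, and I cannot assume an error direction and patch it afterward.

1. I will run UHF on each ionized pair and on its two fragments in the pair basis, confirming that the hole stays on cresol.
2. I will generate quasi-restricted orbitals (QROs) and compute dispersion with TightPNO and TCutPNO = 10⁻⁸.
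3. I will form ΔE_int(cation) = E_UHF(pair) − E_UHF(cresol cation) − E_UHF(water) + E_disp, making sure my script does not pick up QRO energies.
4. I will extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, watch for localization failures, and match these settings for the neutrals. I will not extrapolate the pair natural orbital space.
5. I will inspect ⟨S²⟩ for each pair and radical fragment. If it exceeds 0.75 by more than roughly 0.2, which is only a warning level, I will also calculate QRO and restricted open-shell totals.
6. Since the evidence for this default is narrow, I will test one site with DLPNO-CCSD(T), preferably one where references disagree. Any site with large nondispersive correlation in the energy decomposition gets the full method.
7. Finally, I will calculate shift = ΔE_int(cation) − ΔE_int(neutral), converting with 23.06 kcal/mol per eV. This is relative to bare cresol at the same geometry, and a negative value means easier ionization.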